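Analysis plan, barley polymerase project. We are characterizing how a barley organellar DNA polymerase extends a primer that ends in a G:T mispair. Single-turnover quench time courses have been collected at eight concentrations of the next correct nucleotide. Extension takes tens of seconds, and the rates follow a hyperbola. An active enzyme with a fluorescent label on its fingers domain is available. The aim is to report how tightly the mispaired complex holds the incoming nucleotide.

We will report the rate midpoint as Km and measure affinity independently. Even with slow chemistry and fast release, that midpoint can lie several-fold to roughly tenfold above the net Kd, possibly because a second, weakly bound nucleotide speeds incorporation. Evidence for this is narrow, so we will test our own enzyme. We will obtain the net Kd by fluorescence titration on a dideoxy primer, starting far below Km, then compare stopped-flow binding on blocked and normal primers to detect artifacts. Binding and product data will be fitted together, adding nucleotide activation only if simpler models fail.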